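A fly geneticist would assume that males who still reject another species' females are unaffected by carrying a chromosome segment from that species. Yet offering hybrid females, a milder target, can expose a changed preference. Outright rejection probably rests on several cues, and survives the loss of one.

Likewise, chloroquine can deplete a cell's antigen-display molecules while T cells respond normally to added peptide, probably because plentiful peptide makes the remaining molecules sufficient. In both cases, a response with capacity to spare conceals a real change.

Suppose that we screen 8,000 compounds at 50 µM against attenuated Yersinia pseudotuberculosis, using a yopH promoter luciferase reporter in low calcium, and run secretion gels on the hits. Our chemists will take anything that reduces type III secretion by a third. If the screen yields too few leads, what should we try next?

Every rejection here depends on a downstream response, which may persist on a fraction of normal activity. Luminescence corresponds to the fly's refusal or the T cell's response, and secretion to the hidden change. The feedback linking them appears, from a few compounds, to need about 70% inhibition. Useful compounds giving 30–50% could therefore be among our rejects, and relaxing the cutoff is unlikely to retrieve them. Unlike the fly test, this one has no established milder version, so change the measurement.

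1. Rescreen all 8,000 for secretion of a YopM–β-lactamase fusion, allowing two hours at 37 °C in low calcium.
2. Mix 10 µl of supernatant with 10 µl of 500 µg/ml nitrocefin, and read at 490 nm after 30 minutes.
3. Keep reproducible reductions of about 30% or more, whatever the luminescence.
4. Exclude toxicity and β-lactamase inhibition, then confirm on gels.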